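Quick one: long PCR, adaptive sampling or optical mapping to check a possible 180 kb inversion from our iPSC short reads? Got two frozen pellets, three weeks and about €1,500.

I'd use PCR across the two predicted junctions, provided your short reads place the breakpoints in mostly unique sequence. It should take about a week and €200 to €400.

1. Check both breakpoints in IGV against the segmental duplication and repeat tracks. Split reads with both parts mapping uniquely suggest that ordinary PCR will do.
2. Extract high molecular weight DNA from one pellet, keeping the other at −80°C.
3. Design four primers, A and B flanking the left breakpoint and C and D flanking the right. AB and CD detect the reference allele, while AC and BD detect the inversion. A heterozygote gives all four.
4. Aim for products of 0.5 to 3 kb, using a long-range polymerase and about 50 ng of DNA. Include parental or unrelated DNA, since repeats can generate false junctions.
5. Sanger sequence both junction products.

If the breakpoints are vague, or PCR is inconclusive after a week, use the remaining DNA for adaptive sampling. One MinION run, roughly €800 to €1,200, should suffice, targeting the inversion plus 100 kb on each side. If neither junction appears, check the long reads for an insertion at either site, since short reads from sequence missing in the reference can land on a matching repeat elsewhere and mimic a second breakpoint.

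If both ends lie in inverted repeats tens of kilobases long, go straight to optical mapping. It typically needs about 1.5 million suitably frozen cells and could take your whole budget, so ask about price and turnaround now.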